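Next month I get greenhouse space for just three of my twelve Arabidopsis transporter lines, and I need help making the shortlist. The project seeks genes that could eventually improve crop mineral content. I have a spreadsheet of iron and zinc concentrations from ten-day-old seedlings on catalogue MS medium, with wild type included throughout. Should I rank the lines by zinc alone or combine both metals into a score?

Either score could reward a response to the medium. A catalogue MS may contain around 50 µM citrate, which the classic formulation lacks. Citrate can leave seedlings with less iron and shift zinc differently among lines, so your wild-type controls cannot correct for it.

Assemble MS salt by salt, then rescreen with 0, 50 and 100 µM added citrate at identical pH. Calculate each line's metal ratios to wild type at each dose. Shortlist from those, flagging citrate-dependent advantages as conditional. The evidence is slim and doesn't cover soil, so remeasure in the greenhouse.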